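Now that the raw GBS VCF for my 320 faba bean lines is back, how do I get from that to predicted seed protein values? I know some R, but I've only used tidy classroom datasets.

The simplest route is to filter the VCF, convert it to a numeric matrix and fit GBLUP with the R package rrBLUP. You also need measured protein for a good share of the lines, ideally 200 or more, as one mean per line adjusted for trial and block.

Read the file with vcfR and pull out genotypes and depths with extract.gt. As starting filters, keep biallelic SNPs, blank calls with fewer than three reads, and drop markers over 70% missing or below 0.05 minor allele frequency. Then remove lines with far more gaps than the rest. If your lines are inbred, also drop markers above about 20% heterozygosity, which often represent collapsed repeats. A few thousand SNPs is enough.

Recode 0/0, 0/1 and 1/1 as -1, 0 and 1, and transpose so lines are rows. A.mat fills the gaps with marker means and builds a relationship matrix. Give that and your protein table to kin.blup, whose pred output covers every line, including unmeasured ones. Check that line names match exactly first, as mismatches are the classic snag.

To test it, hide a fifth of the protein values, predict them, and rotate through all five groups. A correlation of 0.3 to 0.6 with the measurements would be useful. If it is near zero, check sample labels and agreement between field replicates before trying other models.

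If many markers are well over 20% missing, means can blur relationships. Try impute.method = "EM" in A.mat with the same five groups, and keep whichever predicts protein better.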